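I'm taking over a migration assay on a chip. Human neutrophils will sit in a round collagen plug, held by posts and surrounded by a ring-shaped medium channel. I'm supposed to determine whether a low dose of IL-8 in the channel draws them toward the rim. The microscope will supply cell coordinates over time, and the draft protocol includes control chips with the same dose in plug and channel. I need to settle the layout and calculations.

The main decision is what counts as zero. It is tempting to subtract the control chips, but human neutrophils in collagen droplets drift slightly outward even with equal attractant in gel and medium. That is known for 100 ng/ml IL-8 and 10 nM fMLP. My dose and geometry differ, so I'll treat it as something to check for.

Collagen might adsorb attractant and create a weak gradient, in which case subtraction would discard real chemotaxis. Alternatively, shape or fiber alignment might bias moving cells, making subtraction correct. Neither account is established, and unstimulated cells move too little to separate them.

I'll therefore do the following.

1. From each of several donors, I'll load four kinds of chip, with IL-8 in the channel only (gradient), both compartments (uniform), the plug only (reversed) or neither (baseline). The concentration will be the same wherever it is added.
2. I'll track for 20 minutes immediately after filling the channel, with one frame interval and analysis window throughout.
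3. I'll calculate speed and outward velocity, the mean change in distance from the plug center per minute.
4. I'll compare uniform with baseline speed to see whether IL-8 speeds the cells up.
5. I'll judge direction against baseline and reversed chips, reporting uniform drift separately. An outward bias cannot make cells move inward, so reversal would show that they follow IL-8.
6. Within each donor, I'll compare uniform, baseline and gradient outward velocities. This gives the drift's size without identifying its cause. If it is consistently negligible beside the gradient response, ordinary subtraction will do. Otherwise, I'll give both gradient minus baseline, which may run high, and gradient minus uniform, which may run low.

This layout is usable, although it hasn't been shown to beat subtraction for accuracy. If the gradient response clearly exceeds the drift at similar speeds, I'll conclude chemotaxis. If the verdict changes with the control, I'll claim it only with consistent inward movement on reversed chips, and otherwise record it as unresolved.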